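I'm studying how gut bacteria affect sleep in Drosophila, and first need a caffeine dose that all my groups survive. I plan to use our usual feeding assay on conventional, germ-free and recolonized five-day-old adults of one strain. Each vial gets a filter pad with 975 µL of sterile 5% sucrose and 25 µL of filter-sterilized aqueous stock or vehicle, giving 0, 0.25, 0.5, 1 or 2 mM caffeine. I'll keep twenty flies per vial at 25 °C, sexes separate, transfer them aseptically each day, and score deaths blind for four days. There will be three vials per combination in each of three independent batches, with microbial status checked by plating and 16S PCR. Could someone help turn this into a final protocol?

Your design already handles the main ways the groups could be treated unequally. Every pad receives the same added volume, so sucrose is 4.875% throughout, and water introduces no solvent effect. Bacteria from colonized flies could consume sugar or degrade caffeine on the pad, but daily replacement should keep that small. Making flies germ-free may itself affect their hardiness, though the recolonized group shares that history and would help reveal it.

Caffeine's bitterness could reduce feeding, so some deaths might reflect starvation. That would matter for explaining toxicity, but either cause disqualifies a dose for your purpose. Four days on sucrose alone should be well tolerated, and each group has its own vehicle control. The highest dose needs an 80 mM stock, about 15.5 mg/mL, which is within caffeine's solubility at room temperature. I see no reason to alter the assay.

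For each batch, prepare 5 mL of 80 mM stock using 77.7 mg of anhydrous caffeine, dissolve fully, filter-sterilize and serially dilute to 40, 20 and 10 mM, leaving at least 2 mL of each at room temperature. Set up 90 vials, covering three microbial groups, two sexes, five doses and three replicates, which requires 1,800 five-day-old flies. Give each coded vial 975 µL of sucrose, 25 µL of stock or water, and twenty flies. Hold at 25 °C, transfer aseptically to fresh vials daily, and score deaths blind at 24, 48, 72 and 96 hours, with plating and 16S PCR as planned. After three batches, summarize survival by vial and batch, and take forward the highest dose at which survival stays close to the matching vehicle control in every group and both sexes.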